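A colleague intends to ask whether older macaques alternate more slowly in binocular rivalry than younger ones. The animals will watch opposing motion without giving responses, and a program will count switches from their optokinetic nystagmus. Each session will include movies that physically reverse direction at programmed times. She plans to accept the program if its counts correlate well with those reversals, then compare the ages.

Correlation cannot justify this comparison. In young adult humans viewing moving dots, at least one such detector correlates strongly with reference counts while reading too high for slow switchers and too low for fast ones. Whether that happens in macaques, or without report, is not established, so she needs her own calibration.

Both age groups should see slow through fast reversals. She should plot detected against programmed rates, add the identity line, and compare the groups' slopes and offsets. She should also match individual events, allowing for chance, and compare hits, false detections, blinks and tracking loss. Poorer tracking in older animals could pass for an age effect.

Calling the gap a probable underestimate would require one shared flattened line against reversals and one against perceptual reports. These animals supply no reports, so errors during rivalry itself remain unknown, and the gap could be shrunken, inflated or spurious. She should report raw rates and confirm any age effect with another measure, such as trained responses, before claiming it.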